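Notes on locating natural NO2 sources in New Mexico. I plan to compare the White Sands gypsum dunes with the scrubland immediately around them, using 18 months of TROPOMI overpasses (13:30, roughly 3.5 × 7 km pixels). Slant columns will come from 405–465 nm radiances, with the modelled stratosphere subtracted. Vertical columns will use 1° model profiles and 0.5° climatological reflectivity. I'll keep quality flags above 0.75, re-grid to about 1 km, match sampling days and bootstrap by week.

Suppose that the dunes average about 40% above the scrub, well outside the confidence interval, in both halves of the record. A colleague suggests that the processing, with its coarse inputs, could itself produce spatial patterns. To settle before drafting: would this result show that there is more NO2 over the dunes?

My comparison assumes that retrieval errors cancel between neighbouring areas. That is reasonable for the smooth stratospheric field and the 1° profiles, which are largely shared and would struggle to draw a dune-shaped outline.

Reflectivity is different. In blue light, gypsum reflects roughly 50% or more, against roughly 10% for scrub. A 0.5° cell is about 50 km across, so it blends the dunes with their surroundings and assigns both similar values. Over bright ground, more of the detected light has crossed the lowest air, so the same NO2 absorbs more strongly. My air mass factor would be too small over the dunes, inflating their vertical column. Near-surface sensitivity could differ by roughly twofold or more, enough to give 40% even with much of the NO2 aloft. The unexpected brightness may also be interpreted as cloud, which the quality filter would not reliably fix.

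Because the dunes are always bright, this bias would survive matched days, bootstrapping and splitting the record.

So the result would not show more NO2 over the dunes, and a reflectivity artefact is the likeliest explanation. Before drafting, I should recompute the air mass factors and cloud parameters using fine-resolution reflectivity, such as MODIS, averaged over each footprint. I expect the excess to shrink greatly or vanish.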